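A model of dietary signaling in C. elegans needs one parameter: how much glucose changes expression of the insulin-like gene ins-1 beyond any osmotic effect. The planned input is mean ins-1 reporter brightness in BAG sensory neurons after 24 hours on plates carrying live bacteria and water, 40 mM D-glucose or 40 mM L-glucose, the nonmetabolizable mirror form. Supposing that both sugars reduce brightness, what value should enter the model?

A quick subtraction of L-glucose from D-glucose would understate the parameter and could remove a real pathway from the model.

To see why, let W be brightness on water and O the change due to added osmolarity. Let d and l be the further changes due to each glucose. The sugar means are then:

D = W + O + d

L = W + O + l

Thus D − L = d − l, which equals the desired d only when l is zero. For the worm BAG ins-1 reporter, l is negative: a day at 40 mM lowers the signal with either glucose, but not with sorbitol. This argument holds whatever the mechanism turns out to be.

Three means cannot determine four unknowns. We need a solute that supplies osmolarity alone, giving S = W + O. Use equimolar sorbitol, or an unconsumed alternative if the system uses sorbitol up. Then d = D − S and l = L − S.

Obtain all four means in one run. Each 10 mL plate receives 400 µL of water or 1 M stock, dries for 24 hours, and is seeded with E. coli OP50. After two nights at room temperature, it houses mid-fourth-stage larvae for 24 hours at 20°C.

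Put confidence intervals on D − W, L − W, D − S and L − S, because a nonsignificant S − W does not establish that O is zero. Similar shifts with all three solutes point to O, which you should confirm using a chemically unrelated solute. Try such a solute first if S is inconclusive, too. Should you suspect bacterial consumption, try repeating the whole set with food killed at 65°C for 40 minutes, on which D-glucose still lowers this reporter.

The algebra also shows when S is dispensable. The total dietary effect is D − W, and the response to a nonmetabolizable sugar is L − W. For a readout where L clearly matches W and D does not, D − L serves. When L differs from both W and S, enter D − S in the model.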